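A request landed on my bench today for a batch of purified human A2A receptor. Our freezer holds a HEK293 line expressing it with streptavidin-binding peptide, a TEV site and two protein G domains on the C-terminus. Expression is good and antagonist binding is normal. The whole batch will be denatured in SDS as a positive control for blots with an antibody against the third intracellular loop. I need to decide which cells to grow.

Would the tag position matter? It would if I were relating this material to agonist responses. This cassette on the A2A tail lowers cAMP potency some twentyfold despite normal antagonist binding, and I would then use the N-terminal version, which signals normally.

But a denatured blot control only has to carry the epitope, and that loop is intact. I will thaw the existing line, solubilise its membranes, capture on IgG, cleave with TEV, recapture on streptavidin and elute with biotin. I will note the remaining tag's extra mass on the tubes.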